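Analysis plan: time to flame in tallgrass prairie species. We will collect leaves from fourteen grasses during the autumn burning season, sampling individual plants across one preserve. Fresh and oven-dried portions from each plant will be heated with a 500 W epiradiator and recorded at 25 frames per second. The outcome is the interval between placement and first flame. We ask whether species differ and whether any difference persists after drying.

The analysis requires delays long enough to measure. Blades laid directly on the disc may ignite at once, leaving a model little to fit except handling variation, however many plants we sample. All portions (0.2 g, in 2-cm pieces) will therefore rest on 2-mm mesh about 1 cm above it, where we will verify 370–400 °C before loading. We anticipate delays of a few seconds.

Because this arrangement has not been widely validated, a pilot will cover both extremes of thickness and moisture. We will widen the gap if any material ignites immediately and narrow it if any only smoulders. The geometry will then be frozen, and pilot variance will set the sample size.

Before fitting models, we will plot the delays. Clustering near placement time will trigger retesting with gentler heating and will not be interpreted as similarity among species.

Otherwise, we will test for an overall species effect separately in fresh and dried leaves, with plants as replicates. Each plant's fresh delay minus its dry delay will estimate the moisture effect. We will not infer a strict ranking from an overall difference.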